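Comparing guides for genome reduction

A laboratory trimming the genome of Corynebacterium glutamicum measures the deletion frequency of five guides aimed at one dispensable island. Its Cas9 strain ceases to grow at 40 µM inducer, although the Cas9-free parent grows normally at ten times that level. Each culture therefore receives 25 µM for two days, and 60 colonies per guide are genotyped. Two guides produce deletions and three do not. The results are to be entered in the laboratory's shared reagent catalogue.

An entry of "inactive" would overstate the result twice. Zero among n colonies only places the frequency below about 3/n, here 5%. More importantly, that bound applies only to the induction used, which may have left weaker guides short of Cas9. Cells can briefly survive much more expression than they can grow with.

Retest the three guides with a pulse. Grow the strains without inducer, wash them, and expose them for one doubling time to about five times the arresting concentration. Here that is 200 µM, within the parent's tolerance. Omit selection for any marker that repair removes, and plate without inducer. Screen about 300 colonies for a 95% chance of detecting a 1% frequency, confirming deletions by PCR from outside the homology arms and by sequencing.

The fivefold rule rests on little evidence, so include neighbouring doses alongside uninduced and mildly induced controls. Choose the best confirmed frequency that leaves enough survivors, and catalogue each guide with its induction conditions. Some guides may still fail, and pulsing will not overcome a saturated promoter or limiting repair.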